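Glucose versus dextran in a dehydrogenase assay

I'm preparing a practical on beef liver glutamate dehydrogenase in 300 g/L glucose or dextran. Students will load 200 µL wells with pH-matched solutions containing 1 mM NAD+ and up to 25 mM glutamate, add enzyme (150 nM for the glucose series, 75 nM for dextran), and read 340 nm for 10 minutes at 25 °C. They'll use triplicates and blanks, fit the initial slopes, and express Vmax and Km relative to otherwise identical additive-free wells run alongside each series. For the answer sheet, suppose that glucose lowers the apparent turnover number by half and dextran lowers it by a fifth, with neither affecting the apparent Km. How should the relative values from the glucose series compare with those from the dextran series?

Let's imagine the class gets the wrong ratios despite clean blanks and tight triplicates. Working backwards, we reach the slope fit. NADH and the other products accumulate and slow this reaction, so a line through all ten minutes underestimates the rate reproducibly. The faster, additive-free wells bend most, pushing the ratios towards one, especially at 150 nM. That could matter with a long fitting window, but we are fitting initial slopes, and students can see curvature in their traces. Prompt, thorough mixing and using the earliest linear stretch should keep the error well below the gap between 50% and 20% inhibition.

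Could the different enzyme concentrations mislead us? This enzyme's hexamers can associate, but both concentrations are low, and association has little effect on specific activity. Each series also has its own matched control, so when we divide one Vmax by the other, enzyme concentration cancels and leaves the ratio of turnover numbers.

For the answer sheet, we get a relative Vmax of 0.50 in glucose and 0.80 in dextran, with a relative Km of 1.0 in both. The glucose Vmax ratio is therefore about 0.63 times the dextran ratio, and no correction for the twofold enzyme difference is needed.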